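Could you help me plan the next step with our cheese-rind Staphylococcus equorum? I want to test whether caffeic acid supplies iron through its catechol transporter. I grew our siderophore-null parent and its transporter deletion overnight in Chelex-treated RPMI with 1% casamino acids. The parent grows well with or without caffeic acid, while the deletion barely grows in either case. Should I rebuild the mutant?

Your parent grows without added ligand in a medium containing casamino acids. These can supply catechol-like iron carriers that Chelex may leave behind, so your mutant could be fine. Lots are poorly characterized, so test yours. Grow both washed strains with and without casamino acids, each with and without 20 µM FeCl₃. If the supplement favors the parent and iron closes the gap, confirm by complementation. Then retest caffeic acid in plain RPMI, with purified amino acids if necessary, after verifying that both strains grow poorly there until given iron.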